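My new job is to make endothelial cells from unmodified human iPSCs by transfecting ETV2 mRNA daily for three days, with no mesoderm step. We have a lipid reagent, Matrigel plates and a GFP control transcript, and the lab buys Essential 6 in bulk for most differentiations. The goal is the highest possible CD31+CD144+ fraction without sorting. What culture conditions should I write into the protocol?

One imposed factor is supposed to do all the steering here, so the background is liable to be picked for convenience. But cells receive that factor along with everything else in the dish, and ingredients included just to keep them healthy may change how many end up with the new identity.

With doxycycline-driven ETV2, purity can range from about 30% in LaSR to above 90% in bare DMEM/F12, and insulin alone can pull it down. Nobody has established why, and reports from other labs are mixed. Essential 6 contains insulin. If I default to it and conversion is poor, I could spend weeks adjusting a transfection that was already adequate. Still, I can't assume the ranking carries over to mRNA, and transfected cells may tolerate a bare medium badly.

So the induction medium has to be tested as a possible major influence on purity. I'll compare plain DMEM/F12, the same with insulin, and Essential 6 at one mRNA dose. Each gets cells seeded at 100,000, 200,000 and 300,000/cm², aiming for near confluence, since I don't expect growth without supplements. GFP wells in each condition should reveal any differences in delivery. On day 3 I'll record the double-positive fraction and yield per input cell. If plain medium gives fewer but purer cells, I'll take it, provided that they recover their numbers on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.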